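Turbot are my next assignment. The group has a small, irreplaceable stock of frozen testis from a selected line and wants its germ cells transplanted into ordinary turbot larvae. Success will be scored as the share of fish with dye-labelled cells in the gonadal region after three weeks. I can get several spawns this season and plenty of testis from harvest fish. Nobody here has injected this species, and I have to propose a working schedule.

I was about to write down the earliest injectable age, on the grounds that an immature immune system should tolerate donor cells. Senegalese sole give me reason to hesitate. In that flatfish, the stage to use is the start of metamorphosis, about day 10 and 5.2 mm at 22 °C, and injecting much earlier or later can more than halve incorporation. Perhaps the gonad admits cells only for a short while.

That timing is thinly supported even in sole, and I can't transfer the age or length to turbot. I need to find the right stage before touching the selected line.

I'll freeze and thaw harvest-fish testis for the purpose. From each of several spawns, I'll inject groups before metamorphosis, at its onset, near its end and afterwards, recording age, length and temperature. Cell preparation and dose will stay constant, and every stage will have replicate batches and uninjected siblings. At three weeks I'll divide positives by fish examined, check autofluorescence against the siblings, and tally survival separately. The valuable tissue stays frozen until one stage performs reliably across spawns.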